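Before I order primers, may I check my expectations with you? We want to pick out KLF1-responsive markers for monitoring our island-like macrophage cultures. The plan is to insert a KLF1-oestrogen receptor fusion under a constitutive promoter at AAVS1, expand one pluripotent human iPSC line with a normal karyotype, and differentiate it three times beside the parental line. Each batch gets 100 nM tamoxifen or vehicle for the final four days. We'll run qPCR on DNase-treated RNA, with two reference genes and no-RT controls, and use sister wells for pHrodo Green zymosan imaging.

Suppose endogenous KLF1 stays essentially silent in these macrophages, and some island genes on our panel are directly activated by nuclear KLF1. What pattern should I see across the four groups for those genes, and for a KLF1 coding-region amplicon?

If I imagine this failing with clean no-RT controls and steady reference genes, I first suspect that the fusion never reached the nucleus, which its transcript cannot reveal. Tamoxifen binds the receptor much more weakly than 4-hydroxytamoxifen, so I'd use the latter, for which 100 nM is a conventional dose. Four days should then be ample.

Could the fusion instead be active without ligand? Some leak is plausible, but it would have to nearly saturate the targets to hide induction, which seems unlikely. I also wonder about silencing during differentiation. That can happen at AAVS1, but near-complete loss is unlikely with a robust promoter such as CAG, and your coding amplicon would expose it.

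So I expect direct targets to sit at baseline in both parental groups, at or slightly above baseline in engineered cells with vehicle, and clearly higher in engineered cells with drug. Unresponsive island genes should stay flat. The KLF1 coding amplicon, provided it lies within the construct, should be near background in both parental groups and similarly high in both engineered groups, because ligand relocates the protein without inducing its transcript. I'd order the primers and choose markers induced specifically in the engineered line.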